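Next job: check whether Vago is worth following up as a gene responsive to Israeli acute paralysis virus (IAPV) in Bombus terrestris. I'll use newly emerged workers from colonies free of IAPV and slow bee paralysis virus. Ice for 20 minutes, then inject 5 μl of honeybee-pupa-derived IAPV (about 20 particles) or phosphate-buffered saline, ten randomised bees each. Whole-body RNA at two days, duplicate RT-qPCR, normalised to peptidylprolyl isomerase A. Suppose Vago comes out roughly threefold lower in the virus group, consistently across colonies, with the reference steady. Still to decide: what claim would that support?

Both groups get the same chilling, wound and injection volume, so those cannot explain the difference. Randomisation and agreement across colonies argue against a colony effect, and the steady reference means the change lies in Vago. Threefold is about 1.6 cycles, comfortably above normal duplicate scatter, with ten bees per group as the biological replicates.

The one thing the saline group lacks, besides virus, is material from the honeybee pupae. Could that lower Vago? It would need to be present in an active amount. Infected pupae yield enormous numbers of particles, so reaching about 20 per injection takes a dilution of very roughly a millionfold or more. Pupal proteins and debris are diluted along with them, whereas IAPV replicates rapidly after injection. Saline is an adequate control here, and the same RNA can supply viral loads to report alongside expression.

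The measurement covers whole-body transcript abundance at one time point. It doesn't identify the tissue, distinguish active viral suppression from a host response to infection, or tell me whether Vago is antiviral. Those are questions for a time course and a knockdown with viral load as the readout.

The supported claim is that IAPV injection lowers whole-body Vago mRNA roughly threefold at two days in newly emerged B. terrestris workers, relative to saline-injected controls. A decrease counts as a response, so Vago is worth following up.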